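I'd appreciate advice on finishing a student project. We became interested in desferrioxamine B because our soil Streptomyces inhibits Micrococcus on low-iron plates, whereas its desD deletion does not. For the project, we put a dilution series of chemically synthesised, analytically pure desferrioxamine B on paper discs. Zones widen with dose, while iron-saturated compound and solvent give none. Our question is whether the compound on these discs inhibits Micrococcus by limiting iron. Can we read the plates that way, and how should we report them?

Yes, the ordinary reading holds. Misidentification becomes a risk when an inhibitor is inferred from a producer's lost activity, since a deletion or added iron can switch off other products along with the siderophore. Your discs contain pure synthetic material. They hold no producing cells whose metabolism could change and no culture metabolites that could have come along, so you have nothing to fractionate.

Finish it as a standard disc assay. Keep agar depth, lawn density, disc volume and incubation time constant, and use independently grown indicator cultures as replicates. Plot zone diameter against the logarithm of the amount per disc, showing the individual measurements. Put the iron-saturated compound and solvent controls in the same figure. Give the lowest tested amount that produced a zone, and describe the medium, because its iron content affects the response.

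You can then conclude that desferrioxamine B inhibits this Micrococcus on low-iron agar, and that loss of activity after iron loading supports iron sequestration. The Streptomyces observation belongs in the introduction as your reason for choosing the compound.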